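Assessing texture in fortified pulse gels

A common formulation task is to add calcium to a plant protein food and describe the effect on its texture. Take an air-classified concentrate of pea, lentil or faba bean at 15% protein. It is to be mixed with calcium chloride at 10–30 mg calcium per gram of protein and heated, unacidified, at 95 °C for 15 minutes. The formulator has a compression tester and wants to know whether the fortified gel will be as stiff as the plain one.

Compression alone cannot answer this. Calcium makes these gels less hard, yet their storage modulus, G′, which measures stiffness at small strain, shows no clear change.

Prepare replicate portions from a single batch, with and without calcium, and heat them alike. Measure hardness, then use fresh specimens on a rheometer to measure G′ within the linear strain range at a fixed frequency, such as 1 rad/s. Photograph a cut cross-section of each formulation. A fall in hardness with steady or rising G′ means that hardness is not following stiffness.

Why does the gel soften? Calcium turns most of these suspensions into weak gels before heating, and these may hold bubbles that merge into voids, which concentrate stress under compression. Alternatively, calcium and the accompanying pH drop could produce coarse aggregates and a porous, brittle network. Neither the modulus nor the photographs will tell which is responsible.

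The reporting decision is the same under both explanations. Record the softening as a real loss of hardness, and describe stiffness from the measured G′.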